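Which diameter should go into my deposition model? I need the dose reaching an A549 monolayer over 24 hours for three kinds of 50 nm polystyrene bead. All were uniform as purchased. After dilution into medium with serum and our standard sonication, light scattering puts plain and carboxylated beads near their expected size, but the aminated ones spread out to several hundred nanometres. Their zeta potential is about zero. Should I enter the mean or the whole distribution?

Either input could give you a delivered dose for aggregates that your preparation created. Size controls diffusion and settling, so that artefact would later pass for an effect of the amine surface. Sonicating in serum-containing medium can clump aminated polystyrene even when plain and carboxylated beads come through well. With vortexing alone, it can begin mostly as single beads despite negligible charge.

Get new inputs first. Halve a fresh suspension of each type, vortex one half and sonicate the other, then read them promptly with a medium blank. Support for this effect covers few conditions, so repeat the comparison. If only sonication produces large peaks, drop it. If both halves are broad, look into stock, concentration and medium.

Aim for a main peak near bead size and a polydispersity index no higher than roughly 0.2. Verify by electron microscopy, because intensity distributions overweight clusters. Then model that preparation, measuring again at 24 hours to bracket any gradual aggregation. Cells already dosed received the old suspension, so the new sizes cannot be applied to them.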